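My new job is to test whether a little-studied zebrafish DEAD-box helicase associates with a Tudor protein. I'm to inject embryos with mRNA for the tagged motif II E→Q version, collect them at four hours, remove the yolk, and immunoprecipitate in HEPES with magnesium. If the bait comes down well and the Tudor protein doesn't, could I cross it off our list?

Yolk swamping the blot is everyone's first fear, but these embryos will be deyolked.

What bothers me is that a negative would rest on a trap nobody has validated for this enzyme. Matching active sites don't guarantee matching behavior once they're broken, since binding involves other parts of the protein too.

E→Q holds Vasa's complexes together, whereas in DDX43 it weakens Argonaute recovery while still clamping RNA. I can't tell which mine resembles. If it's DDX43, I could discard a real partner.

I'll inject full-length wild type too, and make it my primary bait. One aliquot gets 1 mM EDTA with no magnesium or ATP, from lysis to last wash, in the hope of blocking release. That's untested in these embryos, and the Tudor protein might need nucleotide or be displaced by it, so two more aliquots get 5 mM magnesium acetate, one with AMP-PNP. Tudor signal per bait, set against uninjected embryos, should show which buffer works and whether the mutant is worth keeping.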